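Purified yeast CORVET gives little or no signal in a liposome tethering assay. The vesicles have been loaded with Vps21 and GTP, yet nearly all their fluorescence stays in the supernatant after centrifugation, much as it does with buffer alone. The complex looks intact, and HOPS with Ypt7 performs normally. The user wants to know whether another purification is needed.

Check the lipids first. CORVET needs roughly 10 mol% PI3P, five to ten times the customary vacuole-mimic amount, whereas HOPS tolerates varied compositions. Remake the liposomes, taking the extra PI3P out of PC. In mol%, use 10 long-chain PI3P, 18 soy PI, 8 ergosterol, 1 diacylglycerol, 1 fluorescent PE and the dilinoleoyl forms of PC (37.6), PE (18), PS (4.4) and PA (2). Keep every component, since dilinoleoyl PC/PE alone fails even with abundant PI3P. The level is only coarsely established, so titrate to at least 10 mol% if you can.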